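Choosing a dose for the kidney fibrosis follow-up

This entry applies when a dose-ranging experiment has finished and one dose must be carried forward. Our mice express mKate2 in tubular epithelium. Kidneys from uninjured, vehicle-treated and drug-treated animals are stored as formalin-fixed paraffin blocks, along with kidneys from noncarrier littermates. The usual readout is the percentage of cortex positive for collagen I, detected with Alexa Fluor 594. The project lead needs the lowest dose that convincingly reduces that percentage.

Establish what the red channel contains before ranking doses. Native mKate2 fluorescence can survive fixation, embedding and dewaxing, with no antibody or retrieval needed. Texas Red filters collect it together with Alexa Fluor 594, so expect tubules to be scored as collagen. Leaving autofluorescence aside:

Measured area = collagen area + reporter area above threshold − their overlap.

Abundant tubules could inflate the result severalfold. A dose that preserves them could even appear to worsen fibrosis.

1. Dewax and rehydrate a carrier section, mount it with DAPI alone, and image all planned channels. This reveals what the tissue contributes before antibodies are added.
2. Image identically processed noncarrier kidney with the same exposure and display settings. Match injury and treatment, because damage can alter autofluorescence. Extra signal filling tubular cells indicates surviving reporter.
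3. Detect collagen with Alexa Fluor 647, excited near 640 nm, to separate it from mKate2. Inspect the DAPI-only carrier section for bleed-through. Alexa Fluor 488 is suitable only if the kidney's green background is manageable.
4. Stain noncarrier tissue, including a control without primary antibody. This lets you assess specificity with no reporter present.
5. Fix the threshold from these controls. The DAPI-only carrier section should give almost no area in the collagen channel, showing that tubules are no longer counted.
6. Replace slides already stained with Alexa Fluor 594 with fresh sections. A higher threshold cannot separate equally bright signals, and masking tubules may erase the collagen beside them.
7. Calculate the positive percentage of cortex per mouse, and compare each dose with vehicle. Choose the dose from these values, since they exclude the reporter.

Evidence for survival is qualitative and comes from airway tissue, while dye interference is inferred from spectra. Weak expression, long fixation or heat retrieval may reduce the signal, so also put control sections through any retrieval you use.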